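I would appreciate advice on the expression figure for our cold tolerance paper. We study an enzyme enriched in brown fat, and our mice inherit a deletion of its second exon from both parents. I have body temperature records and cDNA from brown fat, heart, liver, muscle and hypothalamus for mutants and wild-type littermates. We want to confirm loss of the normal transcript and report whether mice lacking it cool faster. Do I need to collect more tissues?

Your panel is sufficient. Unsampled sites matter when a Cre driver is supposed to confine deletion to one tissue. Ucp1-CreERT2, for instance, appears on limited evidence to recombine in a few choroid plexus cells while hypothalamus, striatum and organs such as liver retain normal target mRNA. With that line, you would name the site and let a fluorescent reporter survey guide dissection, because a longer organ list could still overlook it.

Your deletion is inherited, so every cell carries it and there is no hidden site to find.

1. Confirm each animal's genotype by genomic PCR.
2. Run qPCR with one primer in exon 2, since a shortened transcript may persist. Include controls without template and without reverse transcriptase.
3. Normalize to stable reference genes and compare genotypes within each tissue. Report absent amplification as undetected.
4. Compare the temperature curves, accounting for repeated measurements of each mouse.

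Describe any difference as an effect of whole-body gene loss, which is the claim you set out to test.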